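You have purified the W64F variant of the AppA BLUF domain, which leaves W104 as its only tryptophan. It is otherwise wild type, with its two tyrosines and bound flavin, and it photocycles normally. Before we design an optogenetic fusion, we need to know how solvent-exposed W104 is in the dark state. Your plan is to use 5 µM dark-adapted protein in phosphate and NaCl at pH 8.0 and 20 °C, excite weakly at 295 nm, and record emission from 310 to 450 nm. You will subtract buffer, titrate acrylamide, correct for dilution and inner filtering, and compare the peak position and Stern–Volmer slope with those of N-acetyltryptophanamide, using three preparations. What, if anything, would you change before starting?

With W64 gone, it is tempting to assign everything between 310 and 450 nm to W104. The detector, though, weights each emitter by its brightness, and W104 sits close to a flavin that can quench it strongly. A normally negligible contribution could therefore shape both the peak and the slope.

Buffer subtraction handles the water Raman band, and flavin emits mainly beyond your window. Your correction covers acrylamide absorption, while weak excitation should keep light-state formation small. Ordinary tyrosine absorbs little at 295 nm and emits near 305 nm, so it would not usually worry me.

Tyrosinate is different, because it absorbs at 295 nm and emits around 340 to 350 nm, just like fairly exposed tryptophan. Little free tyrosine is ionised at pH 8, but a protein environment can shift its acidity or allow proton transfer after excitation. You have two tyrosines, one in the hydrogen-bond network beside the flavin, competing with a potentially dim tryptophan. Acrylamide could quench that emission too, giving a respectable slope for the wrong residue. Neither N-acetyltryptophanamide nor three preparations would expose the mistake.

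A little flavin-free protein could also contribute disproportionately, since its W104 would escape quenching. Normal photocycling only vouches for the molecules that contain flavin. Removing the tyrosines is unattractive, because losing Y21 disrupts the photocycle you want to exploit.

I would add W64F/W104F as a tryptophan-free control and run it through the same titration at matched bound flavin, assigning to W104 only the emission that disappears. Check flavin occupancy in both proteins, and measure the W104 lifetime before interpreting its slope, since a short-lived emitter looks protected even when accessible. If the control is nearly dark, proceed as planned, and if it is bright, treat the subtraction as approximate. Tyrosinate interference is a risk rather than a finding, but I am confident this control is worth making before you design the fusion.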